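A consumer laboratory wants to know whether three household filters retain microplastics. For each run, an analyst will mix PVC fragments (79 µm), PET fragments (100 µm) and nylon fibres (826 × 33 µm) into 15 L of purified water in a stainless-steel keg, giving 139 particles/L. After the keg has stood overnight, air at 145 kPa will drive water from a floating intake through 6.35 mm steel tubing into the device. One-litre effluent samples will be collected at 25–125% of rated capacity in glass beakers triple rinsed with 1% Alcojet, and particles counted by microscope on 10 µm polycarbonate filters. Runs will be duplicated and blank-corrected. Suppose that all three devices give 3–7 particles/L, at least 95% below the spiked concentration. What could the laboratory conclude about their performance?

The 95% figure assumes that water reaching the devices still contains 139 particles/L, so the overnight wait matters. PVC and PET have densities near 1.4 g/cm³ and nylon about 1.14. As rough Stokes estimates, the fragments sink at 1–2 mm/s and the fibres at a few tenths of a millimetre per second. In a keg a few tens of centimetres deep, the fragments reach the bottom in minutes and the fibres within about an hour. By morning, the floating intake will be drawing from water that has largely cleared, and pressurising the headspace won't stir it. A few particles held by bubbles or surface tension, or picked up as the keg empties, could still get through. Delivery of only 2–5% of the spike would give your 3–7 particles/L with no filtration at all, and a loss that large is quite plausible here.

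Particles could also stick to the steel tubing or glass beakers and be credited to the devices. That is probably a much smaller loss for particles this size, though nothing in the plan measures it. The 10 µm membranes should retain all three types. Blank correction deals only with particles gained, and duplicate runs would simply reproduce the losses.

The laboratory could therefore conclude nothing about retention, or about whether the devices perform equally. They may work well, but the likeliest reason for uniformly low counts is that most of the plastic stayed on the keg floor. I would resuspend the particles just before each run, keep the keg stirred throughout, and draw from the mixed bulk. At each sampling point, collect a litre immediately upstream of the device, process it like the effluent, and calculate removal for each polymer against that measured count. Running the original procedure once with no device fitted would show the size of the problem, and I expect it would also report high apparent removal.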